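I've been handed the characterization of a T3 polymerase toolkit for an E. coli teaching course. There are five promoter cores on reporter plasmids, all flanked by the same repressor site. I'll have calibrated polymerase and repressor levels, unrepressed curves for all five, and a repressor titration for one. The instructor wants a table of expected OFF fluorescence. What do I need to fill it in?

If I rush this with plain competitive binding, I'll list the same fully repressed value five times and probably overstate repression. T7 promoters in E. coli retain an operator-dependent floor that grows with drive, x = polymerase level/core activation constant. A term proportional to drive improves T3 fits too, but transfer between T3 cores isn't established.

I'll fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with R as repressor level. Background β, amplitude α, exponent m and the activation constants must come from T3 data. The repressor titration supplies K_R, n and δ for this operator arrangement.

I also need every construct measured without polymerase, so that host transcription goes into β. And I must confirm that repressor still rises along the plateau, or I could be fitting inducer saturation.

If output reaches the control, I can drop δ at that drive only. If it stays above, I'll predict the most dissimilar core's floor and compare with measurement on a log scale. If they match, I'll reuse δ. If not, I'll measure all five.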